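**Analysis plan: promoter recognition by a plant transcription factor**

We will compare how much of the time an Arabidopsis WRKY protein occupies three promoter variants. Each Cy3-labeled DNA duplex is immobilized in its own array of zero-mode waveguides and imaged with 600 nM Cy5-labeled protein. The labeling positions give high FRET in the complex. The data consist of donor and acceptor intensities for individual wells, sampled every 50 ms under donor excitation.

Specific binding lowers the donor while raising the acceptor, whereas protein stuck to a waveguide raises only the acceptor, and does so even under donor-only excitation. A FRET efficiency cutoff confuses the two and could make a poor promoter appear well occupied. Our assignments will therefore require donor loss.

1. We will correct both channels for background and bleed-through. Acceptor drift beside a flat donor will be flagged as sticking, which constant subtraction cannot remove.
2. We will exclude donor blinks and bleaching, identified by the donor falling past its bound level to background. Total intensity is an unreliable guide because stuck protein inflates it.
3. We will estimate the unbound donor intensity, D0, separately for each duplex, since illumination differs among wells. We will use the median of the upper plateau rather than the brightest frame.
4. We will calculate **M(t) = A(t) × [D(t) − D0]²**, where A and D are the acceptor and donor intensities. This is the decisive step, because an unchanged donor holds M near zero despite acceptor drift.
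5. We will fix one threshold for each trace, between baseline and clearly anticorrelated events. The starting value will be one eighth to one quarter of the bound level, as calculated for a half-occupied frame, provided it clears the noise. Raw M values scale with brightness cubed and will not be pooled.
6. We will classify frames above threshold as bound and compare the variants by each molecule's bound fraction of usable frames.

The approach rests on example traces from one protein–RNA system and has no measured error rates, so we will validate it for DNA. Overlays must show opposing steps at event edges and leave acceptor-only excursions unbound. A nonbinding mutant duplex with 600 nM labeled protein should yield essentially no events. If binding is simple, a titration should change the association rate proportionally and leave bound lifetimes unchanged.

Traces without a stable D0 will be set aside. We will report that low-FRET binding may be missed and will derive no distances from M.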